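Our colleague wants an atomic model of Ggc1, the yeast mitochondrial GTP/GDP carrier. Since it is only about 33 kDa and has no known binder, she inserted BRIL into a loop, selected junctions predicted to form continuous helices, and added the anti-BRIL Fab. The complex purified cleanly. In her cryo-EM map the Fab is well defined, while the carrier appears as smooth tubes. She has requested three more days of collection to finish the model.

Review: The junctions probably bend, which more images are unlikely to overcome. Try a stiffer attachment. Provided Ggc1's loop between helices 4 and 5 is dispensable and similar in length, replace it with the nanobody-binding segment from uncoupling protein 1, in register and without linkers. Include the surrounding residues that support it. Adapt that nanobody's framework to bind the universal Fab, NabFab, then add this Fab and its elbow-stabilizing nanobody. Side chains may then resolve, although the precedent is a single protein. Recheck transport and inspect the carrier's helices in a pilot map.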